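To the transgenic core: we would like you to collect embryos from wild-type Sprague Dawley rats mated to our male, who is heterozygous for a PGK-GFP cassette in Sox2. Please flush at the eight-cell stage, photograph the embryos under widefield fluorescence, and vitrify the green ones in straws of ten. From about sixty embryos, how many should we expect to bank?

About thirty should inherit the cassette, but we can't promise that they will be green. You are selecting on a promoter placed within a stage-specific gene, and such insertions can take their timing from the host, conceivably through its enhancers or chromatin. If your rat allele does so, and Sox2 has not yet risen, we might bank almost nothing and discard good carriers.

Our suspicion comes from mice, where PGK reporters show up at about eight cells in Pou5f1 but not until the blastocyst in Sox2, each coinciding with strong zygotic expression of the host. The evidence covers only two loci, and rat timing needs its own check.

Please find when rat embryos begin transcribing Sox2 strongly, leaving aside RNA inherited from the egg. We'll treat that as the provisional onset, image a pilot group individually from eight cells to late blastocyst beside wild-type embryos, and genotype each. We can then select at the earliest stage that separates carriers cleanly, when about half should glow. If you need eight-cell stocks before that is settled, let us freeze all sixty unsorted.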